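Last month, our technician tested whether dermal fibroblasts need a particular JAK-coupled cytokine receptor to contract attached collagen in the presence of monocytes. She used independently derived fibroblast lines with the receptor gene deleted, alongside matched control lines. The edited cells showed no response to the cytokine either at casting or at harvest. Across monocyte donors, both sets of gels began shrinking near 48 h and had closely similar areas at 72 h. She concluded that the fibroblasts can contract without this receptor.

Her interpretation is reasonable. Unchanged contraction deserves suspicion when it follows a single dose of inhibitor at the beginning of a culture lasting several days. That dose may not cover the signaling that matters later, and the remedy is to give separate gels their first dose partway through the lag. These fibroblasts, however, lack the receptor gene and were unresponsive at both ends of the experiment. The receptor was unavailable at every stage, and there is no addition time to vary.

She can proceed with the standard comparison. Each scan should be converted to percent contraction by dividing the area lost by the uncontracted area and multiplying by 100. She should then average replicate gels and compare edited with control cultures within each monocyte donor, showing the lines separately. A confidence interval on the difference will tell readers how large an effect remains plausible.

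Provided that interval excludes a meaningful loss, she can report that the receptor is dispensable in these fibroblasts under these conditions. Her wording rightly makes no claim about other JAK-coupled receptors or about signaling in the monocytes.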